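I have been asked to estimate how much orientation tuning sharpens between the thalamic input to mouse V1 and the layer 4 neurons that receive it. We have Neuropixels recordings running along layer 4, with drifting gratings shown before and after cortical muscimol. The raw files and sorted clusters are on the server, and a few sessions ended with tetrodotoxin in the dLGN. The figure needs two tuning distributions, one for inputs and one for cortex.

Both distributions depend on who goes into them. If I define inputs as units that ignore muscimol, I will put real axons in the cortical group, because they can lose about 80% of their firing too. That could shrink the very difference I am measuring.

I'll restore the small and multipeaked clusters, average each one's raw signal across channels, and look for a brief spike followed by a second peak lasting over 1 ms on more than 10 channels. Then, for stable waveforms in nearly silent cortex, I'll divide the rate after muscimol by the rate before. Keeping around a fifth while the neighbors keep a few percent supports thalamic origin, though no cutoff is validated.

Units with both signs become putative inputs, confirmed if dLGN tetrodotoxin abolishes their remaining spikes. Conflicting cases enter neither distribution. Since labs disagree about this suppression, I'll check its size in our confirmed axons first. Only then will I compute tuning, using the trials before the drug.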